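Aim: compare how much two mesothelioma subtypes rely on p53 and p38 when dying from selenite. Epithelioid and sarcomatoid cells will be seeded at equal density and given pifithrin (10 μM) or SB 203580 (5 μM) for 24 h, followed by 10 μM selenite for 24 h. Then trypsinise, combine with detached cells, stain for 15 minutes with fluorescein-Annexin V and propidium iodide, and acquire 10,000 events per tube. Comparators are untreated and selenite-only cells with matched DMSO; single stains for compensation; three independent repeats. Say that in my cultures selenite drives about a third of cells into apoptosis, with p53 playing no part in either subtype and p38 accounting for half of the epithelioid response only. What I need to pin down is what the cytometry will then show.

Annexin V binds, in the presence of calcium, to phosphatidylserine exposed on apoptotic cells, while propidium iodide enters only once the membrane fails. Viable cells are therefore double negative, early apoptotic cells are Annexin-positive only, and late apoptotic or necrotic cells are double positive. Pooling detached and adherent cells keeps the dying population in the sample. The readout is total Annexin-positive cells above the untreated value for each subtype.

There are no inhibitor-only tubes, so could toxicity from the inhibitors conceal protection? To erase the expected rescue, SB 203580 would itself have to kill roughly an extra sixth of the cells. Both compounds are at ordinary working concentrations that cultured lines generally tolerate for two days, so an effect that large is unlikely. A few points of extra death would leave the pattern intact. DMSO and trypsin exposure are shared with the comparators.

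For rough figures, assume a 5% untreated background. Selenite alone should give about 35–40% Annexin-positive cells in both subtypes, divided between the early and late quadrants. Pifithrin plus selenite should look the same as selenite alone in both. SB 203580 plus selenite should bring the epithelioid cells down to about 20–22%, with a matching recovery in the double-negative quadrant, while the sarcomatoid cells stay at about 35–40%.

With 10,000 events, counting error is only about half a percentage point, so variation between repeats will set the precision. A drop of around 16 points should be visible across three reasonably consistent repeats. Compare the size of the inhibitor effect directly between subtypes, paired within each repeat.

The cytometry should thus show similar selenite-induced apoptosis in both subtypes, no protection by pifithrin in either, and a halving of the response above background by SB 203580 in epithelioid cells only.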